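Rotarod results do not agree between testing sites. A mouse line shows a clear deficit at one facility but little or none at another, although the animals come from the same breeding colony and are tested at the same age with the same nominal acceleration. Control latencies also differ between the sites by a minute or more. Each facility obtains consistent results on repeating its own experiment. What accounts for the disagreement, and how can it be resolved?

Most likely the sites are running physically different tests under the same nominal settings. A reproducible one minute difference in controls points to apparatus or procedure, and either can hide a real deficit. I would check these in order.

1. The rods may differ in diameter, surface or wear. A grippy rod lets mice cling, while a slippery one makes everyone fall early. Match the surface, fall height and diameter, usually about 3 cm.
2. Scoring may differ. Stopping at the first full passive rotation shortens latencies and can erase a real deficit in holding on, while timing only falls mixes clinging with coordination. At both sites, run to the fall or the same cutoff, recording first rotation time, fall time and rotation count. Shorter walking time before rotating or falling fits impaired coordination. Similar walking time with fewer rotations and earlier falls suggests less ability or motivation to hold on, so check grip strength or wire hanging before calling it weakness.
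3. The actual ramps may differ. Measure rotation speed from video early, midway and late in a run, and recalibrate as needed.
4. Training and rest may differ, since practice can let mutants catch up and short rests add fatigue. Use one schedule, such as 4 to 40 rpm over 300 s, three trials daily for three days, with 15 minute rests.
5. Handling and housing may contribute. Match time of day, sex balance and enrichment, compare weights, and allow two weeks after shipping and 30 to 60 minutes in the testing room.

The quickest first step is to exchange stopping rules, videos, rod measurements and raw trial data. Scores bunched near the cutoff or at very short times suggest a ceiling or floor, and videos reveal clinging. Have both sites score the same footage to both first rotation and fall. If mice almost never rotate, the choice of endpoint isn't the cause.

If that doesn't settle it, split one cohort between sites and test blind under the shared protocol, then swap machines and operators separately to see which the difference follows. Test the genotype by site interaction directly, since significance at only one site doesn't establish a disagreement. Should it persist, run beam walking or gait analysis at both and report the rotarod phenotype as dependent on testing conditions.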